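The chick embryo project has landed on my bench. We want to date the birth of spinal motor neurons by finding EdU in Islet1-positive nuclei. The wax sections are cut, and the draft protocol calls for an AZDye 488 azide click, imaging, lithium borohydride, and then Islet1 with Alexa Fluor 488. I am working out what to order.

I need a far-red secondary for Islet1, because green is taken once I click. Borohydride erases similar dyes on antibodies, yet clicked AZDye 488 keeps shining, so labeled progenitors could masquerade as motor neurons.

To keep Islet1 green, I would have to image it, bleach it and confirm its loss before clicking. The reaction still works after borohydride.

This rests on qualitative evidence from mouse paraffin tissue. To learn whether chick behaves alike, I'll photograph one clicked section before and after bleaching, at equal exposure and without antibody.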